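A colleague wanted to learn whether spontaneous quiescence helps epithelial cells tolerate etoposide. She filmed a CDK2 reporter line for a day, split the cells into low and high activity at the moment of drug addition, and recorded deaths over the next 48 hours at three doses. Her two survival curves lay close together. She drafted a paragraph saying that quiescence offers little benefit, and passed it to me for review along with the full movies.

DNA damage drives many cycling cells into quiescence, and those cells tend to outlive the ones that carry on. Her high-activity group is therefore probably a mixture. With a converting fraction f, its survival is f × S(converting) + (1 − f) × S(persistent). If converters do as well as resting cells, she sees only (1 − f) of the true gap. Her curves show that starting state predicts little, but they cannot exclude protection. I recommended this reanalysis.

1. Extract the cytoplasmic-to-nuclear ratio from all frames, ideally 12 minutes apart, following descendants too. Each cell present at dosing founds one lineage.

2. Make three classes, which is the change that matters most. Lineages low at dosing are already quiescent. Those that later produce low daughters or lose activity without dividing are converting. Those active until death or the last frame are persistent.

3. Start by calling daughters low if they stay at or below 0.5 from three hours after anaphase, and by counting a drop below 0.6 without mitosis as conversion. Tune both cutoffs on untreated cells, and settle a rule for discordant sisters first.

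4. Score nuclear condensation without division as death, ending a lineage with its last member. Show three Kaplan–Meier curves and the class shares at each dose beside her original plot. Because dividing gives a lineage extra chances, repeat with each cell's weight halved at division.

5. Ignore reporter drops just before death. Cells that die early had no chance to convert, which inflates apparent protection, so also classify living cells after most conversions and compare only later survival.

6. Run wild-type and p21-knockout cells, which lack spontaneous quiescence, with etoposide and vehicle. Extra drug-induced death in the knockout supports causation, though p21's other roles prevent proof.

I added that the approach rests on limited evidence from one epithelial line, and that two days of imaging cannot establish regrowth.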